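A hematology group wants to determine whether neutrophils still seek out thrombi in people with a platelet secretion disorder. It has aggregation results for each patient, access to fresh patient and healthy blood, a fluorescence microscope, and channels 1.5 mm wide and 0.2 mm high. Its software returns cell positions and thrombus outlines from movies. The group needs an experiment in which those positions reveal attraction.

Keep whole blood flowing for the entire recording. This requirement follows from how directed tracks probably arise. Arriving platelets enlarge a thrombus and release attractants, flow draws these into a downstream plume, and neutrophils climb it. The plume is modeled and the attractant unidentified, but washout or stopped flow does slow healthy cells and remove their upstream bias. Imaging finished thrombi in buffer could thus make everyone look abnormal.

1. The signal needs a substantial source, so coat with 0.2 mg/mL fibrillar collagen. Fibrinogen, fibronectin and von Willebrand factor do not support large thrombi or upstream migration.
2. Cells must be visible without washing, so add 1 µM DiOC6 and 2 µg/mL Hoechst to hirudinated blood, and use it within three hours.
3. Flow must permit crawling, so set wall shear γ to 100 s⁻¹. Guidance is less reliable at 200 s⁻¹, and rolling dominates at 300–500 s⁻¹. For width w and height h, γ = 6Q/(wh²), giving Q = γwh²/6, here 60 µL/min.
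4. The platelet supply must last, so load 1.8 mL plus dead volume. Allow ten minutes of growth, then record for twenty at unchanged flow. Because the edges advance, segment thrombi at successive times.
5. Rolling reflects transport by the stream, so separate it from crawling using tracks and speed distributions. Measure speed, each step's angle to the flow, and distance from cell center to nearest thrombus edge. Speed alone cannot establish attraction.
6. Some cells lie near thrombi by chance, so compare each donor's distances with equally many random tracks, matched in length and speed and started randomly in the same field.

Most healthy donors should show upstream bias and proximity, though individual cells wander. Otherwise, check flow, shear and thrombus growth first. Include a separate washout or stopped-flow negative control, and measure the slowing yourself, since its size rests on little evidence.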